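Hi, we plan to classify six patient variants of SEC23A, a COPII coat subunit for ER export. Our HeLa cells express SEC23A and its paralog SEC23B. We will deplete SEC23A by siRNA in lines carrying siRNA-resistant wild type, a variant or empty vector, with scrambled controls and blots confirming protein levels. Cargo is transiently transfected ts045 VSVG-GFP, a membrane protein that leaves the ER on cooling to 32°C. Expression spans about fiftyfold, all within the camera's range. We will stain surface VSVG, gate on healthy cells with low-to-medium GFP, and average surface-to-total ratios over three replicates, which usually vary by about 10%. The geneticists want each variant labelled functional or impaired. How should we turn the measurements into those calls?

A variant would naturally be called functional if its surface-to-total ratio matched wild-type rescue. The question is whether a dead protein could give the same ratio. Incomplete knockdown could allow that, but the blots address it, as they do unequal variant expression. Detector saturation is excluded by the stated camera range. Variation of about 10% limits sensitivity to mild defects but would not conceal a large one.

SEC23B is harder to dismiss. It remains in every line and can perform much the same coat function. With little cargo to export, it may provide enough capacity that even empty-vector cells look normal. The low-to-medium GFP gate selects precisely the cells in which such compensation is easiest. A defect might emerge only under heavy cargo load, in the cells due to be discarded. This is a plausible risk, not an established property of these lines.

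The usual reason for the gate is that heavy expression stresses cells and saturates transport regardless of genotype. That can be tested here, since it would also depress the ratio in wild-type rescue at the same GFP level. The fiftyfold spread therefore supplies a cargo titration at no extra cost, and empty vector shows where SEC23A is actually needed.

The analysis should keep the health gate, drop the GFP restriction and compare lines within matched bins of total GFP. Using only the controls, select the expression range where wild-type rescue resembles scrambled cells and exceeds depleted empty vector by well over replicate noise, roughly 30% or more. Within that range, scale each variant from zero for empty vector to one for wild type, treating the three replicates as the independent observations.

A variant is impaired if it falls reproducibly below wild type, and functional for VSVG export if its uncertainty interval lies near wild type and well clear of empty vector. Anything between is indeterminate. There is good reason to trust calls made this way. If no bin separates the controls, no labels should go to the geneticists until the assay is repeated with SEC23B partly depleted.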